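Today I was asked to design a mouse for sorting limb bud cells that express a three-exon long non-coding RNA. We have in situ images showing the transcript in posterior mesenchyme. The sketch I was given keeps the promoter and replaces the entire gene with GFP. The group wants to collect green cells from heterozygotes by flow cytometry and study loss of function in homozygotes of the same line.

I am being asked for complete removal and faithful reporting, and those aims may compete. GFP depends on the edited locus for its transcript just as lacZ does. With lacZ at Hotair, a nearly full replacement from exon 1 yields the mutant phenotype but no useful signal, while beginning at exon 2 gives the proper pattern. That is a single locus with an untested mechanism, so our sketch might work, but neither its promoter nor abnormal limbs would prove it.

I will propose two alleles. The sorting allele will retain exon 1 and intron 1, with GFP carrying its own start codon and Kozak consensus. Because the leftover RNA might function, the full deletion will serve as our null, and I will compare their phenotypes.

Before booking the sorter, I will examine about five heterozygous embryos alongside wild-type littermates and an established GFP line, then compare with stage-matched in situs. If the RNA is there and the control glows, dark heterozygotes will make me suspect the allele.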